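# Comparing Mg²⁺ and Ca²⁺ binding with scaled charges

In charge-scaled (ECC) simulations of carboxylate binding in water, a uniform factor of 0.8 can underbind Ca²⁺ while describing Mg²⁺ acceptably. Treating both ions alike then creates a false Mg²⁺ preference of about 3 kJ/mol. Unequal errors in two binding energies always enter their difference, and longer sampling cannot remove force-field error.

The underbinding depends on how far the charges are scaled down. Ca²⁺ may need a larger factor because it retains more charge when coordinated by oxygen, or that factor may simply compensate for errors in ion size or bound-state definition.

The bias holds for acetate in SPC/E water at 310 K with the CA_3s, MG_s3 and acetate_sc3 parameters. For that setup, use 0.85 for the Ca²⁺ system and keep 0.8 for Mg²⁺, which puts both within their experimental ranges. The value 0.85 is fitted to a broad range, and better accuracy in proteins isn't established. Other ion parameters or water models may behave differently, so benchmark both ions by default.

## Procedure

1. Simulate each ion with acetate using your production settings, allowing about 3 μs per condition. One workable recipe is well-tempered metadynamics on the ion's distance to the carboxyl carbon and its water coordination. Use coordination switching radii of 0.275 nm for Mg²⁺ and 0.310 nm for Ca²⁺ at 0.8, or 0.3067 nm for Ca²⁺ at 0.85. Count ion–carbon distances below 0.4 nm as bound, and correct for standard volume and ionic strength.

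2. Compare both binding free energies and their difference with experiment, with and without solvent-shared pairs. If agreement depends on the cutoff, match the bound-state definition to the experiment before refitting.

3. Adjust whichever ion still misses, trying 0.85 first if Ca²⁺ underbinds. Confirm that distances to bound carboxyl oxygens stay near 0.21 nm for Mg²⁺ and 0.23 nm for Ca²⁺.

4. For a backbone-restrained protein fragment, a workable approach is to scale its charges by the ion's factor and keep the system neutral. The fragment then carries different charges for each ion. Selectivity can depend on the restrained structure, so repeat with another conformation.

5. Report protein selectivity beside the acetate baseline, under both the original and adjusted parameters if your conclusion depends on the choice.

## When the usual factor is right

Recalibration is unnecessary for an ion that is only a restrained structural placeholder far from the process of interest. For single-carboxylate comparisons, keep a uniform factor if it already reproduces both affinities and their difference. Otherwise, calibrate each ion separately before claiming a preference.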